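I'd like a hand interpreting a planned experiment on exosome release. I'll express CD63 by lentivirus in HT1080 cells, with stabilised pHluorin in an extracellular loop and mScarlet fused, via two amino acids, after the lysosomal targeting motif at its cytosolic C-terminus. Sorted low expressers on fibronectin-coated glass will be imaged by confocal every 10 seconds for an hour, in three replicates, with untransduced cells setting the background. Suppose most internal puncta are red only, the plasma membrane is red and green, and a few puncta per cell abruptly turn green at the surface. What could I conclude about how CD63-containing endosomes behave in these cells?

Let's draw the reporter first. The pHluorin faces the endosome lumen, where acid quenches it, while mScarlet stays fluorescent. We therefore expect red alone in acidic compartments, both colours at the surface, and a sudden gain of green when a fusion pore neutralises the lumen.

Now we look at the tail. CD63's tyrosine-based targeting motif normally sits at the very C-terminus, so attaching mScarlet could weaken adaptor binding and leave more protein at the surface. To overturn our reading, though, it would have to keep the reporter largely out of acidic endosomes. We would then see mostly surface fluorescence with few red-only puncta, and we are supposing the opposite. CD63 can also reach endosomes by internalisation with its tetraspanin partners, and low expression limits overflow. Some surface CD63 is normal. A shift in the proportions is possible, so we shouldn't treat the surface-to-internal ratio as native, but gross misrouting doesn't fit. Comparing with CD63 antibody staining in parental cells would confirm this.

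Could a punctum turn green without fusing? It might drift into focus, but then red would rise along with green. It might lose its acidity internally, but that would hardly happen abruptly and selectively at the surface. An existing red punctum that gains green there is best explained by fusion. At ten seconds per frame we will miss brief events, and we will miss those outside the focal plane, which lowers the count without undermining the events we see.

So we can conclude that most reporter-containing endosomes are acidic, and that a small subset reach the plasma membrane and fuse with it. That is the behaviour expected of multivesicular bodies releasing exosomes, with a few events per cell per hour as a lower bound. Showing that each event releases vesicles, and how many, would take additional evidence, such as correlative electron microscopy.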